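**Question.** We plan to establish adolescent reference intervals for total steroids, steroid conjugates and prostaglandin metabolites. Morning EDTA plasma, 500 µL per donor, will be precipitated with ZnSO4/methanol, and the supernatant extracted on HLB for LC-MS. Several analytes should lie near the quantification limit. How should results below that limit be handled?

**Model answer.** Only one fraction is analysed, yet the intervals describe whole plasma. Whatever associates with a discarded fraction is undercounted, as when harvesting only a gel dome misses the adrenal tumour organoids growing outside it. Here, bound analytes probably follow protein into the pellet, so some unquantifiable results could reflect preparation rather than physiology.

Improve recovery before choosing a statistical treatment. Digest with proteinase K (0.4 mg/mL, 5 mM CaCl2, 37 °C, 15 minutes) before precipitating. This raises recovery, whereas phosphoric acid pretreatment can lower it. Load the supernatant onto HLB at 25% methanol, and compare raw peak areas from digested and undigested aliquots. Treat results that remain below the limit after digestion as censored values.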